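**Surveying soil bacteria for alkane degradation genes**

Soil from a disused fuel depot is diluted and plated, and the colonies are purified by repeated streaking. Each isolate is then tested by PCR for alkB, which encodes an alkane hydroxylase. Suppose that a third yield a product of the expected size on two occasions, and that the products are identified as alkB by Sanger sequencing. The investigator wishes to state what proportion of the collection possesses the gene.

That proportion cannot yet be stated. Endpoint PCR responds to stray template present at a thousandth, or even a millionth, of a carrier's level. Such material sequences correctly and may outlast five single-colony passages.

Count an isolate only after locating alkB in its genome sequence or measuring its abundance. Using qPCR with quantified standards, calculate the ratio of alkB copies to copies of a single-copy chromosomal gene. Carriers should give about one or above, whereas ratios near or below 0.001 indicate traces. Because these guides are unvalidated, check representatives of both groups by genome sequencing.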